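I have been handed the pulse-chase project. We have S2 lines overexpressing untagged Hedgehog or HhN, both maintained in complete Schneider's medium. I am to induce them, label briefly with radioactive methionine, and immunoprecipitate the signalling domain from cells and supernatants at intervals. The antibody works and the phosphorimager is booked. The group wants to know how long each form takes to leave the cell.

First I need to get extra cholesterol into these cultures and keep it there. I will add water-dispersible concentrate at the supplier's 1× strength for five days before induction, and include it in the induction, starvation, pulse and chase media for both lines.

My reasoning is that the clock starts at translation, but full-length Hedgehog must react with cholesterol and cleave before it can leave efficiently. S2 cells make no sterols, and serum may not cover this much expression. With our usual medium I could be timing a wait in the endoplasmic reticulum and calling it slow release from the membrane. HhN skips that reaction, so the delay would affect only one curve.

The evidence for supplementing comes from luciferase fusions, so I should check our untagged protein. I will pilot 0, 0.5×, 1× and 2×, plus carrier alone, and calculate processed/(processed + precursor) from immunoblot bands near 20 and 45 kDa. I want the smallest well-tolerated dose on the plateau. A real shortage should show up as better cleavage and release of Hedgehog, with no gain for HhN.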